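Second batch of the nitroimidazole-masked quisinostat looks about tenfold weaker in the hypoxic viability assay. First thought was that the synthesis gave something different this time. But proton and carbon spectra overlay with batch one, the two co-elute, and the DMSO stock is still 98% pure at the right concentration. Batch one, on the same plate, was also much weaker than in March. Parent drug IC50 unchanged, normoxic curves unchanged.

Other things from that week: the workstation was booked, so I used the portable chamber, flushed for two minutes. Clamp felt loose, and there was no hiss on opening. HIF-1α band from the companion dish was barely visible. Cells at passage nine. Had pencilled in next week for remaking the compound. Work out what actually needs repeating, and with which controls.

The hypoxic assay needs repeating, and I can cancel the resynthesis. The batches match analytically, and batch one lost potency too. The loose clamp, missing hiss and faint HIF-1α all point to too much oxygen, probably from a leak, with the short flush contributing. Unchanged parent and normoxic curves argue against a problem with the cells.

1. I'll book the workstation at March's oxygen setting. If it has to be the portable chamber, I'll check the O-ring and clamp, confirm it holds pressure, flush at about 20 L/min for at least five minutes, and reflush after an hour to clear oxygen released by the plastic.
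2. Medium and plasticware go in overnight to equilibrate. Seeding density, medium depth and exposure time stay as in March.
3. Both batches, quisinostat and vehicle go on one plate in triplicate, with a matching normoxic plate. Evofosfamide or tirapazamine, if available, gives an independent positive control.
4. I'll put an oxygen sensor beside the plate and lyse the HIF-1α dish immediately on opening, because the protein disappears within minutes. The band alone isn't enough, as HIF-1α stabilises at oxygen levels that still suppress prodrug activation.

If both batches return to March's potency, batch two is cleared. If both stay weak at verified low oxygen, I'll measure quisinostat release by LC-MS and thaw fresh cells in case reductase activity has drifted. Only batch two lagging alone would reopen the chemistry.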